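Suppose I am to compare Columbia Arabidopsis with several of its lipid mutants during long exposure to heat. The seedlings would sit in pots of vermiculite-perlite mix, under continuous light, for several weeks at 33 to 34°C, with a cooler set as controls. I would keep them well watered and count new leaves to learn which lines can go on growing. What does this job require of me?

Above all, I should hold the hot chamber at 80% relative humidity or higher. Anecdotally, Columbia needs about that much to grow for weeks above 32°C or so, as do fad5, fad6, act1, act1 fad6 and fad7 fad8. If I only raise the temperature and water well, a stalled line won't establish a heat limit. Perhaps dry air draws water out faster than roots supply it, or perhaps the mix just dries. Humid air slows both losses.

I'll establish seedlings for seven days at 17°C, a workable start though not a proven best. I'll log temperature and humidity at plant height and match the vapor pressure deficit, the air's drying power, in the cooler controls.

If humidity is only a setting, I'll change it. If it takes new equipment or a shared chamber, I'll first grow a few seedlings of wild type and each line at my planned temperature for the full duration. They'll get ordinary air with normal watering, ordinary air with sub-irrigation, or at least 80% humidity with normal watering. I'll record each group's temperature and count new leaves.

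Equal growth everywhere means I can skip humidification. Rescue by sub-irrigation means I should water better. No growth anywhere means lowering the temperature, and growth only in humid air means humidifying. If the chamber can't reach 80%, I can try a humidifier or vented covers, but neither is proven here, so the logger must show the right conditions before I commit plants.

Is humid air sure to work? No. The informal ceilings are about 34°C for long-term culture and 36°C for leaf growth alone, and fad3 fad7 fad8 dies after prolonged exposure to 33°C. I'll therefore stay at or below 34°C and use at least 80% humidity unless my check shows I can do without it.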